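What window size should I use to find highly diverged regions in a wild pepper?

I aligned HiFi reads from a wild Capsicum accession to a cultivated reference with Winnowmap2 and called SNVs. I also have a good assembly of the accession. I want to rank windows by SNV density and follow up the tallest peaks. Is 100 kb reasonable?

Validate the peaks first. Reads from DNA missing in the cultivar can align confidently to related repeats, manufacturing SNV clusters even within trusted regions.

Align your assembly to the reference and mark one-to-one regions. Simulate 10-fold and 30-fold reads from it, then call with all reads and with only those originating mostly in those regions. Peaks that vanish and lack assembly support indicate mismapping.

Also try minimap2. Although the aligners perform alike in humans, expect Winnowmap2's F1 to be lower in divergent plants. That ranking is tentative, so score both against your assembly's variants.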